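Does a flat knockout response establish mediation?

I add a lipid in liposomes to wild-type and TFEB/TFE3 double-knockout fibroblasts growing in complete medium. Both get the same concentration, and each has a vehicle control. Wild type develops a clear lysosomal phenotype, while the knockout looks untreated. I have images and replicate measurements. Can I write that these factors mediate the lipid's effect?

Not yet, because the knockout may never have received the lipid. Even when fed, these cells can accumulate less dextran and gain no detectable cholesterol from cholesterol-based liposomal cargo. You need to compare cells containing equal amounts.

1. Run several doses and times in both lines with matched vehicle, going higher in the knockout.
2. Wash, then quantify the cargo by mass spectrometry, a tracer or, if appropriate, total cholesterol. Load is treated content minus vehicle content, each per milligram of protein. Include early times, before degradation differences affect retention, and image labeled cargo to confirm lysosomal arrival. This measurement matters most, and albumin uptake or receptor levels cannot replace it.
3. Give a short pulse of dextran carrying a pH-insensitive dye. Knockouts may be dim, so use shared settings that keep them above background without saturating wild type.
4. Pick doses that produce equal loads, preferably at several levels. Change concentration before duration, since time also shapes the response. Check vehicle toxicity at every dose and keep an equal-dose arm.
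5. Measure load again in the main experiment. Within the shared range, fit response = genotype + load + genotype × load. One curve suggests that delivery explains your result, whereas separate curves support a role after uptake.
6. If loads never overlap, call the downstream question unresolved. Try another delivery route, or load first and then deplete the factors acutely.
7. Look for nuclear translocation and target gene induction in wild type. Their absence weakens your claim. Rescue alone cannot settle it, because it might just restore uptake.

Evidence for the deficit is limited, results vary among labs, and load matching rests on reasoning rather than direct validation, so check the size of any gap in your cells. Your existing design is adequate if loads agree, or if you want the genes' total effect, including uptake.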